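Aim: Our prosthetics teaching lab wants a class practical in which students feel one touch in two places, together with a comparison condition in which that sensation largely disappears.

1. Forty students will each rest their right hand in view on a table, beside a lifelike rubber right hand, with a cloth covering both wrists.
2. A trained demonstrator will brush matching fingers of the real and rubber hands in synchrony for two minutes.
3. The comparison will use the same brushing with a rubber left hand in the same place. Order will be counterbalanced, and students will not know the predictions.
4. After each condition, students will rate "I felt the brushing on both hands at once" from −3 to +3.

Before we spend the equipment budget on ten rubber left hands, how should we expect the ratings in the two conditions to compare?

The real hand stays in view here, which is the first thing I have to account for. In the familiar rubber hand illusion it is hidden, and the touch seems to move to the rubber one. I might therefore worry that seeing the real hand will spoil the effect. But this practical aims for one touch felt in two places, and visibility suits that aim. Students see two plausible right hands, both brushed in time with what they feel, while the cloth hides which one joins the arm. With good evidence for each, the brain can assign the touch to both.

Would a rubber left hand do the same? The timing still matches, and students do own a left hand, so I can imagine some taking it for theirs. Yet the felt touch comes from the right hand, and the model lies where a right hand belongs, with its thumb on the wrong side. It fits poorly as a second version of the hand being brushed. That is a good reason to expect less ownership, but does the rating ask about ownership? It asks only whether the brushing was felt on both hands at once. A student could be sure that the model is not theirs and still feel the strokes there, because a lifelike finger close to their own is touched at exactly the moment they feel each one. Swapping the hand leaves that timing and closeness intact, so it may remove the feeling of having an extra hand while sparing the very sensation being scored.

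I would therefore plan for ratings that could be about as high with the left hand as with the right, and I would not buy the ten left hands. Brushing the rubber right hand out of step with the real one breaks the link between seen and felt touch directly, and it costs nothing. I would use that as the comparison, and add a separate rating of whether the rubber hand felt like their own, so that students do not confuse the two experiences.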